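Antibody against von Willebrand factor catches this protein as it leaves endothelial cells and holds it at the exit. If actin is also disrupted, secretory granules then fuse with one another far more often, probably because membrane retrieval stalls. Labelling after fixation avoids this. The general point is that a marker present while cells are working can alter their work.

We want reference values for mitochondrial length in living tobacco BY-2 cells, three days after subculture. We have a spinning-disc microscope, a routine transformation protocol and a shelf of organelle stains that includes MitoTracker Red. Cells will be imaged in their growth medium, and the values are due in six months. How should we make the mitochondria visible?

Any choice puts a marker on an active structure, and a response shared by every sample is easily mistaken for the natural state. A stain would occupy the antibody's position, with mitochondrial shape in place of granule fusion. We cannot borrow the remedy of fixing first, since we need living cells.

In Arabidopsis, MitoTracker Red yields longer-looking mitochondria than protein markers do, although the evidence is limited and the mechanism unproven. We should suspect, without assuming, that it would inflate tobacco values too. Native length should therefore come from unstained reporter cells.

1. Establish stable lines expressing a matrix-targeted fluorescent protein, and measure these without dye.
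2. Confirm key values with an outer membrane marker, since reporters can also disturb shape.
3. Before adopting the dye, compare stained and mock-stained reporter cultures in the reporter channel, with matched solvent and timing.
4. If staining increases length, reduce its concentration and duration, then retest.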